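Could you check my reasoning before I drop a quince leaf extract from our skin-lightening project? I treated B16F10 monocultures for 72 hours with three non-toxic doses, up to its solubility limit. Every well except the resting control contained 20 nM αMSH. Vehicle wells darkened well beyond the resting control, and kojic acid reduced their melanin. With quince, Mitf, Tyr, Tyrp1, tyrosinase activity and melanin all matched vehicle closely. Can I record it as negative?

Yes, you can. Flat results mislead when an extract might boost pigmentation by amplifying keratinocyte signals that monoculture lacks. That calls for retesting with a barely inactive αMSH dose, around 0.2 nM. Your wells already contained 20 nM, giving an inhibitor a full response to suppress.

Finish the usual analysis. Subtract extract blanks, normalize cellular and secreted melanin to protein, and express each dose relative to stimulated vehicle, with confidence intervals. Show kojic acid alongside, report no inhibition over the tested range, and move to your next candidate.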